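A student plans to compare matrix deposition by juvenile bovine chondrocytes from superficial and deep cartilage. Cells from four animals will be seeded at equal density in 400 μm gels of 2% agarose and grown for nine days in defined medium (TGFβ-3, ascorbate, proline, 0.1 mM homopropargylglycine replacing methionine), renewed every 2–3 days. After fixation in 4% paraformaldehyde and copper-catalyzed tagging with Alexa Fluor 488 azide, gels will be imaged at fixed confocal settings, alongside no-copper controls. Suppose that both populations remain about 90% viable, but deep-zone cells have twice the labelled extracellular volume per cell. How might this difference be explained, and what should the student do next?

Homopropargylglycine is incorporated into new proteins in place of methionine, and the click reaction makes those proteins fluorescent. Agarose holds large matrix molecules near the cell that made them, so the extracellular signal maps protein made and retained over the nine days. Glycosaminoglycan chains are not themselves labelled.

With seeding density, viability and imaging matched, the result means that deep-zone cells build a more extensive protein matrix. The likeliest explanation is that they keep their zonal character in culture. They are generally larger and make more aggrecan and collagen, whereas superficial cells make more lubricin, much of which escapes into the medium. Twice the volume need not mean twice the protein, since a matrix can also be more loosely packed.

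The student should next measure integrated extracellular fluorescence and radial intensity profiles from the same images, subtracting the no-copper background and comparing zones within each of the four animals. Assaying glycosaminoglycan and collagen per unit DNA in parallel gels and spent medium would then separate greater synthesis from better retention.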